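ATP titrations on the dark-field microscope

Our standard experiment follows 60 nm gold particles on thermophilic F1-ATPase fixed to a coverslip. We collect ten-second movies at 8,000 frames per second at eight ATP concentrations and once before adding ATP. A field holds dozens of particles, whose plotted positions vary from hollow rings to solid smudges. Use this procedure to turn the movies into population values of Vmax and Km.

Let the spectrum decide both which particles count and how fast they turn. Choosing hollow rings can throw away most rotors and leave Vmax about a fifth low, with a normal-looking Km and fit. Following angles in smudges fails too, because false center crossings lose turns.

1. Track everything, including the ATP-free movie. Remove pairs, recognized by brightness or orbit radius, and tracks that hop between particles, since neither represents one probe.
2. Compute the two-sided power spectrum of z = x + iy. Call the motor's direction F(f) and the reverse R(f). Nonrotational noise feeds both equally on average.
3. Calculate sum(F − R)/sum(F + R) up to 4,000 Hz. To exclude drift, start at 10 Hz or 5% of the typical rotation rate, whichever is lower.
4. For particles that pause, fit a robust piecewise trend to the angle trace. Keep the longest stretch above one-third of maximum speed, so stops do not dilute the measurement.
5. Fit a Gaussian to that stretch's F − R. Its center gives revolutions per second.
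6. Initially accept scores of at least 0.15 overall and 0.2 while spinning, with a Gaussian area of at least 80% of the difference spectrum's area. A visible ring is unnecessary.
7. Plot score against apparent angular speed. The control should be symmetric about zero, and ATP should add a one-sided tail. Tighten thresholds until almost no controls pass, and mirror them to estimate false positives.
8. Average accepted speeds at each concentration and fit v = Vmax[ATP]/(Km + [ATP]).
9. Test the estimator by comparing angle and spectral speeds on clean particles, which have at most 2% of points within one-third of the fitted radius. Then test selection by comparing spectral speeds of clean and other rotors. This matters because evidence for the bias's size is limited, and extra drag on wide orbits is an unproven explanation.

The procedure assumes sustained, mainly one-way rotation well below 4,000 revolutions per second. Dwell times and substep angles still need clean angle traces.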